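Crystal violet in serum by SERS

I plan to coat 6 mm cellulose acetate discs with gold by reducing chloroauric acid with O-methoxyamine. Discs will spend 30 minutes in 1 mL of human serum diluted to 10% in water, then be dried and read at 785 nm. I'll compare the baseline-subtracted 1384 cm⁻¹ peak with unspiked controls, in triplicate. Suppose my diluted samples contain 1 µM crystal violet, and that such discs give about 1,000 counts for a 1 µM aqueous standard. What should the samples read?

Carrying the aqueous value over to serum assumes that equal amounts of dye reach the enhancing gold surface. Even at 10%, serum contains roughly 7 mg/mL protein, including about 60 µM albumin, against 1 µM dye. Albumin binds crystal violet and so lowers its free concentration, although moderate affinity may leave a substantial fraction unbound.

Competition for the gold is probably the larger effect. A protein monolayer needs only a few tenths of a microgram per square centimetre, so the milligrams available can coat even a porous disc many times over, well within 30 minutes. Enhancement falls steeply over a few nanometres, about the thickness of that coat. Some dye will penetrate it, but much will be kept out of the hot spots. Salt-induced aggregation is unlikely to compensate, because the gold is already immobilised.

Subtracting a baseline or an unspiked control removes background, but cannot restore this lost sensitivity.

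The samples should therefore read well below 1,000 counts, as a rough estimate from tens to a few hundred, with the exact value requiring measurement. An aqueous calibration would underestimate the concentration. Standards should be prepared in the same 10% serum, or standard addition used, with solvent precipitation of protein and a recovery check if the peak is too weak.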